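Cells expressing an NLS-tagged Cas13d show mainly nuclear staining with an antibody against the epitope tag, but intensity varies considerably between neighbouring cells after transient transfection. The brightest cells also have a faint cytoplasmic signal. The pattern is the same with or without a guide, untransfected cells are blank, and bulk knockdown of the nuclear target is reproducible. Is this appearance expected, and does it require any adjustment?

Yes, this is what NLS-tagged Cas13d normally looks like after transient transfection, and it needs no adjustment. The protein is mainly in the same compartment as your target, the blank untransfected cells show that the staining is specific, and reproducible knockdown tells you that enough of the enzyme is working.

Neighbouring cells take up very different amounts of plasmid, so large differences in brightness are routine. In the highest expressers, some cytoplasmic signal is expected because the protein is made there and production can outpace nuclear import. The same small cytoplasmic fraction may also be present in dimmer cells, just below detection. Import depends on the NLS, so you wouldn't expect the guide to change the pattern.

The main consequence is that your bulk knockdown is an average across cells with plenty of enzyme, a little and none. For example, 60% knockdown with 70% of cells transfected implies roughly 85% depletion in those that received the plasmid. It's worth counting the fraction of tag-positive nuclei in your existing images, as that gives you a baseline if a later experiment underperforms. Keep the DNA amount, cell density and harvest time consistent, and set the exposure so that the brightest nuclei aren't saturated, since overexposure exaggerates the cytoplasmic share.

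I'd only change the setup if a later experiment demands it. For single-cell phenotypes, co-stain for the tag and compare targeting and non-targeting cells of similar brightness. If you need deeper bulk knockdown, enrich transfected cells by sorting or drug selection. For experiments lasting more than a few days, a stable or inducible line will give more sustained and usually more even expression. Should the brightest cells ever round up or disappear only with a targeting guide, try halving the Cas13d plasmid, since that can signal collateral RNA cleavage.

For now, carry on with your current protocol.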